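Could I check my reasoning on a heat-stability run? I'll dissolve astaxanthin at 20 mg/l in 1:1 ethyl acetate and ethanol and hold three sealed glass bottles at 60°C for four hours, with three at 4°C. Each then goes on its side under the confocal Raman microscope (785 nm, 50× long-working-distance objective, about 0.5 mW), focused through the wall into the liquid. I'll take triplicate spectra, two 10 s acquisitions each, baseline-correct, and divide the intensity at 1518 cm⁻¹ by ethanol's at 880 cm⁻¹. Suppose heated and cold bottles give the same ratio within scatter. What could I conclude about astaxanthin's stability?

An unchanged ratio is informative only if the intensity at 1518 cm⁻¹ would fall when astaxanthin disappeared. That position matches its C=C stretch, but 20 mg/l is only about 34 µM, against roughly 8.5 M ethanol, a ratio of one to 250,000. Carotenoids are easily seen at such dilution with blue or green excitation because of resonance. At 785 nm, far from the absorption near 480 nm, most of that enhancement is lost. Allowing roughly a thousand to ten thousand times ethanol's scattering per molecule, the band would be only about 0.4–4% of the reference.

That small band must be recovered with 0.5 mW and 20 seconds of collection through a curved wall, which degrades confocal collection. Many bottle glasses also luminesce broadly in this region under 785 nm excitation, and the solvents' much stronger CH bending bands lie nearby, at about 1450–1490 cm⁻¹. Noise and baseline residue are therefore likely to rival or exceed the pigment signal. Since the glass and solvent survive heating, bottles with no astaxanthin left could give the same ratio within scatter.

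A second limit is that heating can cause trans-to-cis isomerisation, which shifts this band by only a few wavenumbers. Even a good spectrum would report retention of the conjugated chain better than retention of the all-trans form, although this matters less here than detection.

The matching ratios alone would thus support no conclusion about stability. The pigment may well largely survive four hours at 60°C, but this measurement probably could not show it. A solvent blank and standards at 10 and 20 mg/l in the same bottles would establish whether even a 50% loss is visible. The simpler measurement is absorbance near 478 nm after roughly fivefold dilution, or Raman at 532 nm, with HPLC if isomers matter.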